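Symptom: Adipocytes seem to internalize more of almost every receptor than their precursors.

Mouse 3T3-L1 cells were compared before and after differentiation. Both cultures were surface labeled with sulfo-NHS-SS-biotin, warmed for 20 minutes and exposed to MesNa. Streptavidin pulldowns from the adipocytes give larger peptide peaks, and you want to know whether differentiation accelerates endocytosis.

Strip a labeled dish of each cell type without ever warming it. Its signal reveals surface biotin that resists cleavage, which a direct comparison would credit to endocytosis.

Read these controls and the warmed samples on a nonreducing blot against a dilution series of unstripped lysate. Call the control fraction r and the extra fraction after warming f. The surface contribution is r(1 − f) / [f + r(1 − f)], which approaches half when a small uptake equals the residual.

If this could explain your difference, add a masking step after stripping and quenching. Give intact cells 25–50 µg/mL free streptavidin in PBS with 1% BSA for 30 minutes at 0–4 °C. Wash gently five times before lysis, since torn membranes or lingering streptavidin will cost you internal signal.

This remedy is not established in every lab. Using fluorescent streptavidin, confirm that masked cold controls resemble unlabeled cells and that warmed cells remain bright inside.

Finally, deduct each matching, identically processed control from every peptide area before taking ratios. Measure surface abundance too, because having more receptors can imitate faster uptake.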